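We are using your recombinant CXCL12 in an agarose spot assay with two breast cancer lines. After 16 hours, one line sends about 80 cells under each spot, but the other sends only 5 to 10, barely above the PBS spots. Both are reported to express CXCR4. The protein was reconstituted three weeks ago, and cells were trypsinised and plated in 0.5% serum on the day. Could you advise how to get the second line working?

The most likely cause is low surface CXCR4 on the second line. The strong response of your first line shows that the protein is active, provided both were tested at the same time.

Trypsin can cleave CXCR4, so detach the cells with EDTA or an enzyme-free buffer. Let them attach in complete medium for about four hours before changing to 0.5% serum, as some lines spread poorly in low serum. Expression also varies between stocks and with passage, so use early-passage, subconfluent cultures. The quickest check is flow cytometry for surface CXCR4 on both lines, comparing trypsin with EDTA.

If the receptor is present, try a third, one and three times your current CXCL12 concentration, since chemotactic responses are often bell-shaped, and read at 16 and 24 hours. Use a fresh frozen aliquot containing 0.1% BSA, or a new vial if yours has been refrigerated throughout, and add it once the agarose has cooled to about 40°C. AMD3100 at around 10 µM will confirm that any response depends on CXCR4.

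The line may also simply move poorly under agarose, particularly if it is epithelial, like MCF-7. Include an EGF spot as a motility control. If that also fails, switch to collagen-coated or fibronectin-coated 8 µm Transwells, starting with 100 ng/ml CXCL12 in the lower chamber.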